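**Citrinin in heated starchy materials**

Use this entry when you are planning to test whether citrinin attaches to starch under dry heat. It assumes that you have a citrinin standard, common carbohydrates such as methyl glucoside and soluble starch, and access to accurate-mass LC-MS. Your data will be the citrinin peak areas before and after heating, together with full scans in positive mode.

1. Heat 200 µg citrinin dried onto 100 mg starch at 140 °C for an hour. Avoid methyl glucoside, which boosts citrinin loss but leaves identifiable conjugates scarce or undetectable.
2. Spike separately heated starch equally just before digestion, because that stage might also form conjugates.
3. Digest both with heat-stable α-amylase (95 °C, 30 minutes) to release measurable fragments.
4. Extract m/z 369.154 and 531.207, since the main products lose CO₂ besides water.
5. Judge binding by whether these peaks appear predominantly in the co-heated sample.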